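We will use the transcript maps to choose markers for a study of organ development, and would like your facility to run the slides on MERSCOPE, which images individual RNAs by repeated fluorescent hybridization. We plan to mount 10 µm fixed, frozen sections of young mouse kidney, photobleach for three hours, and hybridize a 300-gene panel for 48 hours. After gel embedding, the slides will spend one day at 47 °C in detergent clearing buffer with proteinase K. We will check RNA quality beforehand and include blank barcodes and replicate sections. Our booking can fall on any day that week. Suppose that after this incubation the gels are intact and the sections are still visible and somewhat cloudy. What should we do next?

Cloudiness means that something in the sections still scatters light, most likely leftover protein and lipid. Fixed kidney is rich in crosslinked basement membranes, so incomplete clearing after one day is unsurprising. I doubt the earlier photobleaching makes this harmless, because bleaching reduces fluorescence without removing scattering material. Blurred spots and raised background would cost more transcripts in dense structures, which could masquerade as regional expression and mislead marker selection. Blank barcodes mainly measure false calls, and replicates would share the same losses.

The obvious response is to leave the slides at 47 °C for longer. However, proteinase K also digests itself in warm detergent, so the old solution will be losing strength. Meanwhile, the RNA keeps undergoing slow cleavage, which heat accelerates. Transcripts are held in the gel through anchors, and the probes are held on by base pairing, so a broken strand or melted duplex can let signal wash away. Further days at that temperature could give beautifully clear sections with fewer detectable molecules. The RNA quality check, done beforehand, would miss this.

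Would a cooler incubation still work? Proteinase K remains active at 37 °C, and detergent continues extracting lipid, while both RNA cleavage and probe dissociation slow down. Several days at that temperature are normally tolerated, and the flexible booking allows the wait.

I also consider whether more digestion could erase the spatial pattern. Once the RNA is anchored, the gel holds its position, and the protease does not cut polyacrylamide. With the gels intact, I see no reason to fear that or to start again.

Move the slides into fresh clearing buffer with fresh proteinase K at 37 °C, keeping them sealed against drying and inspecting them daily. Take the imaging slot once the tissue has turned transparent. I am fairly confident that this will finish the clearing with less risk to the signal than more time at 47 °C, though I cannot predict whether it will take one day or several.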